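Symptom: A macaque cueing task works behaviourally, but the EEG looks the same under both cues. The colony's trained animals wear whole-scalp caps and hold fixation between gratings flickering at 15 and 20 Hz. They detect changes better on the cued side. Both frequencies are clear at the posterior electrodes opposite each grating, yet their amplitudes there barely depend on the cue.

Most people first reselect the strongest electrodes from pooled trials. That locates the response, but attention may act elsewhere, even ipsilateral to the grating. Instead, test each animal's attended minus unattended map in a whole-scalp, group-level cluster permutation test. Sum adjacent, same-signed paired t-values passing p < .05. Randomly sign-flip whole maps at least 1,000 times, and accept clusters whose absolute sums exceed the 95th percentile of the largest absolute sums, correcting for both tags. This advice comes from limited human evidence, so plot your animals' response and difference maps together.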